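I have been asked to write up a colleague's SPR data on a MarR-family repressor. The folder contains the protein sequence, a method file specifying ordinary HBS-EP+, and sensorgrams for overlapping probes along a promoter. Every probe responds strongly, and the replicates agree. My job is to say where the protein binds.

A rushed report would say that it has no sequence preference, which these data cannot establish. Without reductant, even one cysteine per subunit might connect dimers into multimers whose mass obscures the operator, and that would replicate nicely too.

I will check the sequence first. If there is a cysteine, I will request the same run with pre-reduced protein and fresh 1 mM DTT throughout, ahead of any dilution, salt or competitor tests. The precedent is slim, but if only a few probes keep binding, I will treat oxidation as the probable cause.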